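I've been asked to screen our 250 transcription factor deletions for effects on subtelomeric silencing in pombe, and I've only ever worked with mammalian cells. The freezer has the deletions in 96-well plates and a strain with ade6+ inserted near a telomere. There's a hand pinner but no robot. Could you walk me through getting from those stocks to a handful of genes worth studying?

Cross the reporter into the deletions, score growth and colour, then confirm by RNA. Silenced ade6+ gives red colonies on low adenine, and expression turns them pink or white and lets them grow without adenine. A hand pinner is fine for three plates, and I'd allow about two months.

1. Check the genotypes. You need opposite mating types, a mutant endogenous ade6 and ideally a selectable marker beside the reporter. Deletions are usually h+ and G418 resistant. Ask whether the reporter is on a minichromosome, since losing that also gives red colonies.
2. Pin the stocks onto YES agar and grow for two to three days at 30°C. Include wild type and clr4Δ or swi6Δ controls, and rehearse with those first.
3. Mix with fresh reporter cells on SPAS mating plates and leave for three days at 25°C. Check for four-spored asci under the microscope.
4. Move the plates to 42°C for three days to kill unmated cells, then germinate the spores on YES.
5. Select twice for the deletion (100 µg/ml G418) and the reporter marker. Without a linked marker, isolate single colonies and identify the reporter by PCR.
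6. Pin in triplicate onto YE without added adenine. Grow for four days at 30°C, refrigerate for two to deepen the colour, and photograph. Look for darker colonies too, which may have stronger silencing. Also pin onto PMG minimal agar with and without adenine, adding any other required supplements, and compare colony sizes after about five days.
7. Shortlist strains that clearly outgrow wild type without adenine, whatever their colour, since pink alone may just reflect a pigment defect. Growth is the better guide at the centromere but may not be at your site, so check which readout best separates your controls, ideally including a mild mutant. Streak candidates to single colonies and retest, since telomeric silencing naturally variegates.
8. Verify each deletion by PCR and test three independent isolates by RT-qPCR for native subtelomeric genes such as tlh1, normalised to act1.

Pick the few that still hold up after remaking the deletion or adding the gene back. Favour those with normal centromeric transcripts, as they are likelier to be telomere specific.

Watch out for the library's ade6 allele, because M216 is pinker than M210 and can mimic a weak hit.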